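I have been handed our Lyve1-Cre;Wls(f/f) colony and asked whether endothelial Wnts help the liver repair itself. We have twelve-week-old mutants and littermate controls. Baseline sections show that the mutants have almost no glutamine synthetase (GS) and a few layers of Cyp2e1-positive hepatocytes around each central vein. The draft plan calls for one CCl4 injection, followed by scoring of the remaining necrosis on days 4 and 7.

Necrosis in this model arises when Cyp2e1 activates CCl4, so a late score reflects both how much died and how much healed. I might expect a thin lesion from that thin band, but these mutants can show no detectable injury despite the staining. I could mistake an undamaged liver for a repaired one.

The evidence comes from few mice, so I will pilot our colony with histology, day 2 ALT/AST and an earlier bleed. Other zonation mutants have reduced or unchanged injury, so staining cannot replace this measurement.

For repair, I need normal zonation at dosing. I will give Cdh5-CreERT2;Wls(f/f) mice CCl4 first, then three consecutive daily tamoxifen doses. Cre-only controls will get identical treatment. Both genotypes also need groups without CCl4, since deletion itself alters zonation.

I must see comparable day 2 enzyme rises, backed by histology and perivenous F4/80 infiltrates on days 3–5. Only then can I read differences in GS, Cyp2e1 and E-cadherin on days 5, 7 and 15 as differences in recovery.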